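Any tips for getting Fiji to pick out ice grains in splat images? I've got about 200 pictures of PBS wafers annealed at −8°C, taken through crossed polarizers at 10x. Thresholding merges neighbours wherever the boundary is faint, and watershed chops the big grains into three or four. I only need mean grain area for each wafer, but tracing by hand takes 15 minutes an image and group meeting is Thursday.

I'd switch to Morphological Segmentation in MorphoLibJ (enable the IJPB-plugins update site). Ordinary binary watershed splits by shape, whereas this follows boundary intensity and lets you control the splitting.

Set the scale, convert to 8-bit and apply a Gaussian blur with a sigma of about 2 pixels. Choose Border Image if the boundaries are visible lines, inverting first if they're dark, or Object Image with a gradient radius of 2 if grains differ mainly in brightness. Start at a tolerance of 10, raising it if big grains split and lowering it if neighbours merge. Export the catchment basins, then use Remove Border Labels and Analyze Regions. Dropping edge grains biases the mean downward when grains are large, so compare against four or five traced images spanning your size range. If they agree within about 10%, batch with fixed settings. The easiest version to record as a macro is Extended Min & Max, Connected Components Labeling, then Marker-controlled Watershed.

If faint boundaries still defeat it, try Cellpose outside Fiji. Its pretrained models often handle packed grains well, and you can fine-tune on a few corrected images.

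Give automation two hours at most, because mean area only needs a count. Draw a rectangle of known area containing 50 to 100 grains and click each with the Multi-point tool. Count interior grains as one, edge grains as a half and corner grains as a quarter, then divide the area by the total. This assumes the grains fill the field, so subtract any appreciable liquid area. At a minute or two per image, all 200 would take under a day, and three fields per wafer would do for Thursday.

Use one method throughout, and report each wafer as one replicate, as a percentage of its matched PBS control.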